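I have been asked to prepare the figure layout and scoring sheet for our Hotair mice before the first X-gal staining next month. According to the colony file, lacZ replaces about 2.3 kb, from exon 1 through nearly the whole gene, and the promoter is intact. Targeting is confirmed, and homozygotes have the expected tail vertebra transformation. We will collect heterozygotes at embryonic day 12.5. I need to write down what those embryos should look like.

The usual approach would be to copy the RNA pattern and predict a blue tail bud and genital tubercle, but that assumes an intact promoter is enough. Our design matches the near-complete Hotair replacement, which gives the skeletal phenotype yet fails to report. The faithful reporter is a smaller replacement starting in exon 2. Lost regulatory or splicing elements might explain this, although that is untested.

My prediction is therefore little or no specific staining, and the figure layout can wait.

First I will confirm our breakpoints and check which allele produced each reference image. Then I will stain about five heterozygotes for up to 24 hours, alongside wild-type littermates and a proven lacZ line. The sheet needs a box for "no specific staining." I will also check Hotair RNA in wild types of the same stage.

If the control turns blue and the RNA is present while our heterozygotes stay blank, I will suspect the allele. We would then map expression by in situ hybridization and keep these mice for skeletal work.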